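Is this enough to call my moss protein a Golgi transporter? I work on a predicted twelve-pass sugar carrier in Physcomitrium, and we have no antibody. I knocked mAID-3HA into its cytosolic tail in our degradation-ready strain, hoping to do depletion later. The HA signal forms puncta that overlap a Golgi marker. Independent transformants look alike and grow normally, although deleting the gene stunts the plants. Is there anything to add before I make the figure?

Your only view of this twelve-pass protein comes through a degron fusion, and the Golgi is somewhere it could stall on its way elsewhere. Healthy plants don't exclude that, because a small, correctly delivered pool may meet their needs. Additional transformants would simply repeat any misplacement.

Target the same site in the same parent with 3HA alone, keeping the homology arms, linker and untranslated region. Stain both strains together, without added auxin, for Golgi, endoplasmic reticulum and plausible destinations. Include dividing cells. For each cell, subtract background and calculate signal inside each marker mask over total signal. Ask whether the strains differ more than independent transformants do. Take long exposures for a faint delivered pool, and compare band proportions on one blot, allowing for tag mass.

Base your figure on the 3HA strain. If it disagrees with the fusion, or also shows Golgi, check another tag position or do mass spectrometry on fractionated untagged tissue. The evidence for this artifact comes from a single protein outside plants, so your own comparison has to decide it.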